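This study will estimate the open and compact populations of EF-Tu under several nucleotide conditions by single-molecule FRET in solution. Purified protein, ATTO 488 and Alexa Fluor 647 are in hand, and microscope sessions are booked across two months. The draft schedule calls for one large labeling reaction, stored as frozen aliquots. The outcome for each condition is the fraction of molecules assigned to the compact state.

**Primary samples.** We will replace the single reaction with small batches labeled shortly before each session, preferably from recently purified protein. Working portions will stay dark on ice and be measured promptly, and only backups will be frozen. This matters most because thawed labeled EF-Tu can acquire a population at E = 0.9–1, even after flash-freezing in 25% glycerol. An artifactual fraction f makes a true compact fraction p read as f + (1 − f)p.

**Procedure**

1. We will predict both peak positions from E = 1/[1 + (R/R₀)⁶] to see how closely the compact state approaches the affected range.
2. Before every measurement, we will incubate 0.5–1 µM protein with 10 mM nucleotide for two hours at 37 °C, then dilute to 50–100 pM in buffer containing 1 mM nucleotide and 0.1 mg/mL BSA. Measuring straight after GDP addition overstates the compact fraction.
3. We will record replicate never-frozen references with GDP and with a nonhydrolyzable GTP analog, analyzing only doubly labeled molecules.
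4. Every session, and every thawed aliquot, will begin with GDP, whose mostly open population best reveals spurious high FRET. A passing aliquot will not qualify any other.
5. If the fraction above 0.9 exceeds the reference by more than the variation among fresh replicates, we will label new protein. We will not trim those bursts, since they include real compact molecules.
6. We will confirm that the analog shifts the population toward compact, then report fractions from at least three measurements spanning two purifications.

**Limits.** The artifact is a practical observation whose cause, frequency and size are not established. We will not assume that added nucleotide protects against it. Shelf life on ice is also unknown, so the controls will determine when we relabel.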